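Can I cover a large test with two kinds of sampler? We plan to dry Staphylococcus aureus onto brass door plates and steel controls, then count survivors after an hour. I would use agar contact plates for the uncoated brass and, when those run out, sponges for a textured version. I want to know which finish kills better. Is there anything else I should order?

Your sampler changes exactly where your finish changes. On copper carrying certain S. aureus strains, pressed Petrifilm typically counts hundreds of times more survivors than swabbing, and sponges also read lower than films. Allow for a similar gap with agar plates on brass, which could make the sponged finish look far better. Agreement on steel would not clear you, and the copper gap is too changeable for a correction factor. Order enough sponges for both finishes and their steel controls, and label every result as a sponge count.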